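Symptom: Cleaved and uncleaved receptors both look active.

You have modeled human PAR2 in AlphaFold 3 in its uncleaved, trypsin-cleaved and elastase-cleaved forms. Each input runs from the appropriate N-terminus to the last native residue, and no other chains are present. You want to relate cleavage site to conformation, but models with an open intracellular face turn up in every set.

Possible cause: The receptor's own C-terminal tail may be sitting in the effector cavity and standing in for G protein or arrestin. Filtering by pLDDT cannot repair this, because the helices were built together with the tail.

Check: Display all residues, count the models with an inserted tail, and see whether they are wider than the others. How often insertion happens is not well established.

Remedy:

1. End all three inputs at the same residue, just beyond helix 8. Leave the signal peptide out of the uncleaved form.
2. Run new predictions, about 100 per form. Confirm that helix 8 survives and that a nearby boundary behaves alike.
3. Measure two Cα distances across the intracellular cavity and two across the ligand pocket. Compare them with the full-length models and with experimental active and inactive structures.
4. Base comparisons between proteases on the shortened inputs, and test them experimentally.

If opening persists: Look for the N-terminus in the ligand pocket, where even the uncleaved form can partly dock. Training bias can also keep a receptor open.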